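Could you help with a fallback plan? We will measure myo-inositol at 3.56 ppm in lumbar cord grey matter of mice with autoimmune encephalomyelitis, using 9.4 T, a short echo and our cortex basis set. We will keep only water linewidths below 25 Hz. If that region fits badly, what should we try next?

Most people would blame shimming, but your linewidth limit already excludes poorly shimmed spectra. I would look at your assigning a whole peak to one compound. Species that coincide on a measurement axis get pooled under the familiar name, much as lipid nanoparticles can arrive with free plasmid in capillary electrophoresis and inflate its estimate.

Your extra species is glycine. It appears to dominate this peak in lumbar grey matter, so omitting it worsens the fit and risks inflating myo-inositol. A rise in your mice would more plausibly be glycine, and wouldn't prove gliosis.

Don't wait for a bad fit. Check now that your sequence-matched basis contains both, and fit to 4.2 ppm. Compare residuals at 3.45–3.65 ppm with and without glycine, which should clearly improve them. Myo-inositol may then prove the unmeasurable component. If its Cramér-Rao bounds mostly exceed 15%, report its change as undetermined.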